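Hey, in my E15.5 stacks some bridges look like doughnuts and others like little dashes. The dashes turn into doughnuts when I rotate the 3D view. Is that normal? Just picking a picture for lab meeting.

Yes, that's normal. Bridges are short rings, so they look like doughnuts face on and dashes edge on, and seeing one turn into the other as you rotate is just what you'd expect. Some will look stretched or filled in after rotation because resolution is poorer in z.

For lab meeting, pick a field showing both views, ideally with a doughnut lying flat in the imaging plane, where it will be sharpest. Project only the few slices around it, keep the germ cell channel on if you have one, and add an enlarged inset with a scale bar.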